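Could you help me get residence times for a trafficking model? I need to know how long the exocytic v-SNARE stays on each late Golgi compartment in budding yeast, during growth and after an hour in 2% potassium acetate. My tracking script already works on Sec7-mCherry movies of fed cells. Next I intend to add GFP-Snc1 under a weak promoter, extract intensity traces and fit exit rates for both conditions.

Change the reporters before you fit anything. Weakly expressed Snc1 will leave you with almost no starved cells containing trackable spots, and your model could mistake that for rapid exit. Snc2, the other paralog, remains easy to see on enlarged trans-Golgi compartments.

1. Make GFP-Snc2 at the native locus, with the SED5 promoter and a single N-terminal tag, and use it in both conditions.
2. Track compartments with an integral protein, such as Drs2-3xmCherry. Starvation can strip peripheral proteins from the Golgi, so an unvalidated Sec7 track might end merely because the marker detached.
3. Keep that reference fixed. Tlg2 also works, but it comes and goes earlier than Drs2, which would shift your time zero.
4. Acquire full cell volumes at roughly ten-second intervals, adding an earlier starvation time point.
5. Tabulate how many cells have spots in each channel, verify that Snc2 and Drs2 coincide, and then extract traces.

Report your estimates as specific to Snc2 at approximately native expression. The supporting evidence covers just one background, so check an identically tagged Snc1 strain in yours.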